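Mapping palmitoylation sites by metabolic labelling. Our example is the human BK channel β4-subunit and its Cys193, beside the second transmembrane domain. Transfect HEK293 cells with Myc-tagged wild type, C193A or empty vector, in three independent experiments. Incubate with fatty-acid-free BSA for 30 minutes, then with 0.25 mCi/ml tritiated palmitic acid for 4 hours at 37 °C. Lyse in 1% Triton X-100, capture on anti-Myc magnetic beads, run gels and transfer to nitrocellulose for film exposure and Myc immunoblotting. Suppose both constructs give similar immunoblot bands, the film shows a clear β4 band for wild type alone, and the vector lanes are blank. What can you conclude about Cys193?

The film responds to tritium that stays with the captured protein through denaturing electrophoresis and transfer. Free palmitate and loosely bound lipid are largely removed, and the blank vector lanes exclude a labelled protein that simply sticks to the beads.

The mutant band could be absent because C193A reduces the amount of β4 expressed or recovered. To turn a clear band into nothing, that loss would have to be severalfold. The Myc immunoblot measures the same captured material and shows similar amounts, so this explanation fails.

The label could also enter the protein in another form, for example after palmitate is metabolised into amino acids. Little such conversion is expected in four hours, and it would label both constructs almost equally, since they differ by one residue. Likewise, if Cys193 were irrelevant, or other cysteines carried a substantial share of the palmitate, the mutant would retain a band. Neither pattern is seen.

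Strictly, the mutation could prevent modification at another site by altering folding or localisation. However, a cysteine at the cytoplasmic edge of a transmembrane segment is a typical target for membrane-bound acyltransferases, making direct attachment much the simpler explanation.

Cys193 is therefore required for detectable palmitoylation of β4 in these cells and is very probably its main or only palmitoylation site. The experiment does not reveal what fraction of β4 is modified, or exclude minor labelling below the film's detection limit.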